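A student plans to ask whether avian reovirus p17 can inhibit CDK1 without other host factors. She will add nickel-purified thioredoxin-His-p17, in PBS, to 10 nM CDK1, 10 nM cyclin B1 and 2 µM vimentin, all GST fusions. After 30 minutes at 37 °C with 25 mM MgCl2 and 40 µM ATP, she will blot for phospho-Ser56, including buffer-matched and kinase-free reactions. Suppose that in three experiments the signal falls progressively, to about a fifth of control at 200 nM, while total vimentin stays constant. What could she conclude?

Let's start with what else arrives with p17. Could the tag, or simply extra protein, suppress the kinase? At 200 nM we are adding roughly 10 µg/mL of fusion to about 160 µg/mL of GST-vimentin, far too little for a bulk protein effect. Thioredoxin and a His tag are not expected to inhibit CDK1 at that concentration, and they cannot deplete 25 mM magnesium. A tag-only reaction would be a tidy confirmation, but the tag is an unlikely explanation for an 80% fall.

Could p17 just cover up the substrate? With one p17 per ten vimentins, simple binding would hide about a tenth, so we cannot readily get down to a fifth of control that way. By contrast, p17 is in twentyfold excess over CDK1 and cyclin B1, which is ample for acting on the enzyme. Constant total vimentin also argues against substrate degradation, and the matched buffer accounts for the PBS.

So she can conclude that recombinant p17 inhibits CDK1–cyclin B1 phosphorylation of vimentin Ser56 dose-dependently in vitro, without needing other host factors. We would not yet know whether it binds CDK1, binds the cyclin or disrupts their pairing, or how much this contributes in infected cells.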